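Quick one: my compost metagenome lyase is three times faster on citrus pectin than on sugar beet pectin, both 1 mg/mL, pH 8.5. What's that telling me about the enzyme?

Most likely it prefers unacetylated homogalacturonan, as many pectate and pectin lyases do. Sugar beet pectin is heavily acetylated, which hinders binding. It also has less galacturonic acid per milligram and often different methylation and chain length, so the ratio alone doesn't establish the cause.

1. Deacetylate the beet pectin at pH 12 in the cold for a few hours, then neutralize. This also removes methyl esters, so treat the citrus pectin alongside.
2. Compare them at equal galacturonic acid and calcium concentrations. Converging rates implicate the esters, while a remaining gap suggests branching, shorter homogalacturonan stretches or a difference in overall chain length, which size-exclusion chromatography can check. Pectin acetylesterase tests acetylation more specifically.
3. Include polygalacturonate, with and without EDTA. Strong, calcium-dependent activity indicates a pectate lyase, whereas losing activity on de-esterification indicates a pectin lyase.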